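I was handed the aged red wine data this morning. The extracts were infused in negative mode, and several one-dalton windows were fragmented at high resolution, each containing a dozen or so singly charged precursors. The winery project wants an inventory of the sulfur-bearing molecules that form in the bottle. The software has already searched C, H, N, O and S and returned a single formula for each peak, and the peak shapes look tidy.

If I accept only fragments fitting those formulas, I can never discover a missing element. A tidy CHOS peak could also hold an unresolved phosphorus, chlorine or fluorine compound. So I'll keep every fragment, subtract its measured mass from each precursor in its window, and search a broad negative-mode loss library within 0.2 mDa, including HPO₃, HCl and HF. If supposedly impossible losses keep outnumbering decoy hits, I'll flag that peak and widen its element search. That would only be a lead, which I'd pursue through isotopologues or better resolution.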